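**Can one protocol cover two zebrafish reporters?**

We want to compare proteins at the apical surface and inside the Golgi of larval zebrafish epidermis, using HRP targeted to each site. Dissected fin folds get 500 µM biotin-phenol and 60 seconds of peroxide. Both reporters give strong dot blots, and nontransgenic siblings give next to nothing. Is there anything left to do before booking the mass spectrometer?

**Accepted answer**

Yes, find out where the biotin is. At that dose, surface HRP can label mainly extracellular matrix micrometres away, and Golgi HRP can label the plasma membrane. Siblings lacking enzyme stay blank either way.

Stain HRP and biotin together through the entire fin fold. Reduce substrate through 50, 20, 10 and 5 µM, or quench sooner, until the patterns agree. Optimise each reporter separately, since the Golgi may need less, and repeat whenever the preparation changes. These doses come from sparse fly evidence, so your images must settle the choice.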